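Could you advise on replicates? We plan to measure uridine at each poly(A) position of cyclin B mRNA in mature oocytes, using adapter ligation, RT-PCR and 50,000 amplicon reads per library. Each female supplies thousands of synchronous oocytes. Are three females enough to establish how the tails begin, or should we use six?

Scarce RNA is the usual worry with oocytes, but thousands per female should be ample. I am more concerned that all your replicates share one procedure, because an influence common to every repeat never appears in their scatter. Some perception scores likewise agree within a sitting yet retest poorly, probably because a passing state colours the whole sitting.

Your equivalent of that sitting is ligation-PCR. For unknown reasons, it can put uridine level with adenosine at the first tail position when other methods find little. Six females could simply tighten the interval around an overestimate.

Start with three, and split each RNA sample between amplicons and ribodepleted RNA-seq, as reanalysis alone cannot rule out library bias. Aim for at least a few dozen RNA-seq reads crossing the cyclin B UTR-tail junction. Say how the tails begin only if both methods agree on uridine's frequency and position.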